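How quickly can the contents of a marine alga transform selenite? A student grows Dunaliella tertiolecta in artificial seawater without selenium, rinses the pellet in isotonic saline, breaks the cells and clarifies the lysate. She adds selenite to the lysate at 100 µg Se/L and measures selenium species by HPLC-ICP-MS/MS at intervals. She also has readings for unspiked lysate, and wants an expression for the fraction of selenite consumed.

In general, measured selenite is M = I + E + A, where I came from inside the cells, E from their surfaces and trapped medium, and A is what remains of any later addition. For selenite-grown cells, saline can leave E large enough to be mistaken for I, which calls for three centrifugal washes containing 25 mM phosphate.

Here selenite was first added after lysis, so E = 0 and the saline rinse is adequate. Subtracting the unspiked background B gives A(t) = M(t) − B. The fraction consumed is therefore 1 − A(t)/A(0).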